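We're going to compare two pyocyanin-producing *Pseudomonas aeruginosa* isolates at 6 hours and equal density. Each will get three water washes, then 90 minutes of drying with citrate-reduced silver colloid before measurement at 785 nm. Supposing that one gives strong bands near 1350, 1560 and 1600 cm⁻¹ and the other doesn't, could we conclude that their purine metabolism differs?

That inference relies on washing having the final say over what is present. But a harsh step afterwards can open cells and supply fresh material, including things they normally secrete. Your drying step probably does so, and you could mistake a difference in stored pigment for one in purines.

Those positions suggest pyocyanin, which can dominate washed late exponential cells while being insignificant in younger cultures and in older, blue-green ones. Match the complete spectrum against pyocyanin and nucleobase standards on your colloid. Test the filtered final wash and the supernatant of an undried cell–colloid mixture, which should lack the bands if drying releases them. Then compare both isolates at 3, 6 and 24 hours on three days, since they may simply hold the pigment at different times.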